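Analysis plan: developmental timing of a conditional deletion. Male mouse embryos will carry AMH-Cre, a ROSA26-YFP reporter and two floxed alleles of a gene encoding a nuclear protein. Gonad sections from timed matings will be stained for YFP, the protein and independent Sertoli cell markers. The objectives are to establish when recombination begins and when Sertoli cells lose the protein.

Sampling will cover E11.5 (sexed by PCR), E12.5, E13.5 and E14.5. The customary E14–15 date is only an upper bound on onset: labeling can be essentially complete at E12.5, with protein loss roughly a day behind. Per embryo, we will calculate YFP-positive Sertoli cells over all Sertoli cells, and protein-negative YFP-positive cells over all YFP-positive cells. Each transition will be reported as an interval. Because laboratories report mixed timings, we will test whether E11.5 is negative in our colony. If it is fully labeled, we will state "recombined by E11.5."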